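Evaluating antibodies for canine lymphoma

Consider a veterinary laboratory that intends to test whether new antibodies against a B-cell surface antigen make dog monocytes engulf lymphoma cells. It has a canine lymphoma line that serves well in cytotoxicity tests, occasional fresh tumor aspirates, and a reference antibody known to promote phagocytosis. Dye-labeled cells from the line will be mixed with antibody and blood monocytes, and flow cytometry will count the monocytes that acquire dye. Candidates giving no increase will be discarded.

A negative result may reflect the target cell as much as the antibody. In HIV assays with primary human monocytes, a line that works for cytotoxicity can yield no measurable phagocytosis although primary targets do, with results varying between laboratories. Whether canine lymphoma lines behave this way is not established, so the line should be checked before it is used to reject candidates.

1. Prepare the line and fresh tumor cells in parallel, and label both with the same tracking dye.
2. Divide each target among three conditions: reference antibody, matched irrelevant antibody and no antibody. Allow 30 minutes at 37°C for binding.
3. Label a single preparation of monocytes with a second dye and wash it. Sharing the effectors ensures that a difference between targets is not a difference between donor dogs.
4. Combine the cells. Reasonable starting conditions are 30,000 targets and 90,000 monocytes for three hours at 37°C.
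5. Wash, then stain for a surface B-cell marker that the test antibodies do not block. This identifies targets that are merely attached.
6. For each target, set the dye gate on its no-antibody sample. Calculate specific uptake as the percentage of dye-positive monocytes with reference antibody minus that with irrelevant antibody.
7. Image some positive monocytes before describing the signal as whole-cell engulfment, since fragments also carry dye.

The outcome determines the screen. When both targets rise above background, the more convenient line is acceptable. When neither does, examine antibody binding and the monocytes' Fc receptors. When only the fresh cells respond, the line would make useful antibodies appear inactive, and changing to fresh cells is the first remedy to try. The laboratory should screen its candidates on a target that responds to the reference antibody, and include that antibody on every plate.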